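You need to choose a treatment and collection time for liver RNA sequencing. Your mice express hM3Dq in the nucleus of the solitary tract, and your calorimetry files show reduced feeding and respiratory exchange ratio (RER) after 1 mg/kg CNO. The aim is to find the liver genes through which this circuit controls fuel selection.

Find a dose that preserves body temperature and energy expenditure before collecting any livers. At 1 mg/kg, activation can induce a torpor-like state, so your gene list could largely reflect cooling and slowed metabolism. Run vehicle alongside 0.03, 0.1, 0.3 and 1 mg/kg, as thresholds probably differ between preparations. Examine expenditure hourly, and take temperatures before injection and 2 and 24 hours afterwards. Choose the smallest dose that lowers RER while sparing both, and harvest during its RER fall. If none qualifies, interpret the sequencing as a response that includes general suppression.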